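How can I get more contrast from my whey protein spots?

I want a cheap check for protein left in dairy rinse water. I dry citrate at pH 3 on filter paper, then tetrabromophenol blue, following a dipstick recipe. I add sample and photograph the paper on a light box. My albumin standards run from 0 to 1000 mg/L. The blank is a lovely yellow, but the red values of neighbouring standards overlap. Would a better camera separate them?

Best answer: Change the buffer first. Dipstick acidity keeps the blank yellow, but on filter paper it can cost you half to two-thirds of your slope. Try 100–250 mM citrate at pH 4, drying 5–10 mM dye separately. Run triplicate curves at pH 3, 4 and 5 together, read red at 15 minutes, and choose by slope and linear range, even if the winning blank looks greenish. Then vary the citrate concentration, since too much flattens the response. This advice rests on limited work with bovine albumin, so confirm it with whey-spiked rinse water.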